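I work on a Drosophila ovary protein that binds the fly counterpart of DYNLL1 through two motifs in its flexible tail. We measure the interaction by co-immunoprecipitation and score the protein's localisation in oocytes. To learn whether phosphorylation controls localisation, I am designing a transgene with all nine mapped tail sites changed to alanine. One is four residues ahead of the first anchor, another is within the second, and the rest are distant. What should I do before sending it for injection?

First restore the two sites at the motifs, so that your main transgene preserves both anchors, at least five residues before each and a few after. The light chain grips a strand longer than its anchor, so the upstream alanine could weaken binding and compound the damage at the second motif. That could look just like a need for phosphate.

Mutate those two sites in additional transgenes, individually and as a pair. Quantify binding and localisation against parent and anchor-disabled flies. Wherever mislocalisation accompanies even partly reduced binding, a role for phosphorylation remains unproven.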